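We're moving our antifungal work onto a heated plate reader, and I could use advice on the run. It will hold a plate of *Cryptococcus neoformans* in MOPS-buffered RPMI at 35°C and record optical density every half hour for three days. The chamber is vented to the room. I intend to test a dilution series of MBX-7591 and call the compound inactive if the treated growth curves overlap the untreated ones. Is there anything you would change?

Add a matching plate in 5% CO2 before you call anything inactive. In broth dilution tests, MBX-7591 stops *C. neoformans* at around 2 µg/mL in that atmosphere but has little effect in air. Your reader supplies air, so frequent readings cannot be counted on to reveal the missing activity.

Prepare both plates with the same twofold dilutions, drug-free wells and medium blanks, and no added fatty acids. Seed them from one suspension at 1,000 cells/mL in 200 µL per well, under gas-permeable membranes. Use a reader with gas control if you can borrow one. Otherwise, keep the pair in air and CO2 incubators at 35°C, so that shaking and handling match.

At 72 hours, record each plate's minimum inhibitory concentration, the lowest dose with no visible growth. Repeat if the untreated wells grow badly or the pH moves. Report both values, as neither is a proven guide to therapy. If CO2 consistently lowers the value by a factor of four or more, collect your growth curves with gas control.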